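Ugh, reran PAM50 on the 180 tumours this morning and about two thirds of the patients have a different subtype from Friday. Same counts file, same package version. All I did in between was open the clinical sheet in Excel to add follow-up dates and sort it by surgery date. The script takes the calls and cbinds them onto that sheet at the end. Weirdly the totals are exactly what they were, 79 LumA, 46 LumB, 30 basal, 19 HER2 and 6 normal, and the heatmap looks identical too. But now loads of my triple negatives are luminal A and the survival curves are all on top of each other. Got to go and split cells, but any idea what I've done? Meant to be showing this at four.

You've almost certainly attached the right calls to the wrong patients. cbind joins by row position, so when you sorted the sheet by surgery date, the patients moved while the calls stayed in the order of the counts file. That explains the identical totals and heatmap, and shuffled labels would collapse the survival curves in just this way.

Replace the cbind with a match on sample ID. Assuming calls is a vector named by sample, and substituting your own column name, use:

stopifnot(!anyDuplicated(clin$sample_id), setequal(clin$sample_id, names(calls)))

clin$subtype <- calls[match(clin$sample_id, names(calls))]

If the calls have no names, take them from the expression matrix that went into the classifier. If the check fails, look for IDs that have been altered, since Excel strips leading zeros and R can turn hyphens in column names into dots.

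Then tabulate subtype against receptor status. Most triple negatives should be basal again, and each patient's call should match Friday's output. Copy that output somewhere safe before rerunning, if it hasn't already been overwritten.

If it still looks scrambled, Excel may have sorted only some columns, separating the IDs from their clinical data. Compare five or so patients with an older copy or the source records. If they differ, restore the earlier sheet from version history or a backup, and join the new follow-up dates onto it by ID.

Before redrawing the curves, check that the new dates were read correctly and that no follow-up times are negative. The fix should only take about ten minutes once the cells are done. If the sheet does need rebuilding and time runs short, show Friday's figures at four and say that the follow-up is being updated.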